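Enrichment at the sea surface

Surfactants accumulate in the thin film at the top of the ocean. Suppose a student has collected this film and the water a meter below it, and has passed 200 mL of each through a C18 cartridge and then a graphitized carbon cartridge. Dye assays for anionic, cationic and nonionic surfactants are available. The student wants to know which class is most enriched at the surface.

An enrichment factor is the film concentration divided by the subsurface concentration, so it can be trusted only if the assays respond alike in both samples. Combining a sample's two eluates puts this at risk. Anionics, recovered mainly on C18, can hide most of the cationics, recovered mainly on carbon. Cationics in turn exaggerate the cobalt thiocyanate reading for nonionics. Because these errors vary with composition, they need not cancel in a ratio and can reverse the ranking.

Dry and redissolve each eluate on its own, and measure all three classes in both extracts against cartridge blanks. For each class, the water concentration is (C₁V₁ + C₂V₂)/V_sample, where C and V are each extract's concentration and redissolved volume. Only then divide film by subsurface.

The cartridges separate the classes only partly, and the interferences are known from few compounds. Check for masking by adding cationic standard to replicate extracts, and measure recovery with a mixed standard in salt water. Never build a ratio on a cationic nondetect, and question nonionic values from extracts holding comparable amounts of cationics.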